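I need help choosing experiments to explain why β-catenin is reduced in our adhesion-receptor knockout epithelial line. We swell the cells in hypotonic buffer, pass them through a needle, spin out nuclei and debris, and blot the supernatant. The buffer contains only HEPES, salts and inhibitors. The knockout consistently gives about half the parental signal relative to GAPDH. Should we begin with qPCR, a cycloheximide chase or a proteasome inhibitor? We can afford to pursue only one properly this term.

Bands like yours arise from two things: how much protein the cells contain, and what share stays in the supernatant. Without detergent, junctional membranes and their β-catenin can sediment with the nuclei. A knockout that increases this share will appear depleted, however steady GAPDH looks, and you could spend the term explaining a loss that never happened.

First, boil whole cells of each line in SDS sample buffer and blot without clearing. Alongside, make your usual homogenates, reserve some input, and spin. Bring each pellet to the same volume as its supernatant, boil both in sample buffer, and run equal volumes. Their signals, P and S, should add up to roughly the equivalent input. The pelleted share is p = P/(P + S).

If GAPDH partitions alike in both lines, the knockout-to-parental ratios should obey:

supernatant ratio = total ratio × (1 − p_knockout)/(1 − p_parental).

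If the total falls in independent preparations, start with qPCR. If only p changes, confirm comparable cell breakage and spend the term imaging β-catenin against a membrane marker.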